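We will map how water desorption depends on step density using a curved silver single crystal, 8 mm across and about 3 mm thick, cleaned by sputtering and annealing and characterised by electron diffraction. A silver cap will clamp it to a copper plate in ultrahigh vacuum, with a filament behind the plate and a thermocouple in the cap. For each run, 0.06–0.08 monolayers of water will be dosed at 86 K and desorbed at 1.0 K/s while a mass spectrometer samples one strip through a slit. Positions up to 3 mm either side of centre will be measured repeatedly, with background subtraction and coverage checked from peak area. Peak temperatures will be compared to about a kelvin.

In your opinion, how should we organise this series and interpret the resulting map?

Let's sketch the heat path first: filament, copper plate, then crystal and cap. Could one strip run hotter than another and mimic a step effect? Silver's thermal diffusivity here is roughly 2 cm²/s, and the lag across a distance L is about the ramp rate times L², divided by twice the diffusivity. That gives roughly 0.02 K over 3 mm, and under 0.2 K even if all the heat entered at one edge and crossed 8 mm. Radiative loads are small, so we are comfortably below a kelvin. The thermocouple may be offset from the crystal by the clamp contact, but with the same mounting and ramp, that offset is common to all positions.

Next we consider coverage. Water forms hydrogen-bonded clusters on silver, so its peak can move upwards with dose. In the zero-order limit, going from 0.06 to 0.08 monolayers shifts it by roughly a kelvin. That matters only for the smallest differences, and our peak areas let us match or correct for it.

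So we go ahead as planned. We assign step density and type to each strip from the geometry and diffraction, alternate sides in shuffled order, and return to the centre regularly to track drift. We keep the slit distance and ramp fixed and run a short coverage series for the correction. Then we plot peak temperature relative to the centre against step density, keeping the two sides separate. Reproducible shifts above about a kelvin can be read as real step effects, with higher temperatures indicating that steps stabilise the adsorbed water clusters.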